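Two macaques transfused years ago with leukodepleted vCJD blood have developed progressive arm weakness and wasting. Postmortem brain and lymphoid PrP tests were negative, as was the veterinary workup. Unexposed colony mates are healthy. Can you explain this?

My best bet is an atypical, transfusion-associated prion disease affecting the spinal cord. In macaques, vCJD blood can cause a myelopathy with arm weakness and wasting, without detectable abnormal PrP in brain or lymphoid tissue. Leukodepletion leaves plasma infectivity, which may favour this form, and assays relying on protease resistance can miss it. Healthy colony mates support a link with transfusion, although two cases cannot prove the cause.

I'd investigate in this order:

- Have a neuropathologist examine the brainstem and whole cord, especially the lower cervical levels, by histology and PrP immunohistochemistry alongside controls. Symmetrical necrotic lesions of the anterior horns would fit that syndrome, even without PrP staining. Include roots, nerves and muscle to distinguish neuropathy or myopathy.
- Ask a prion reference laboratory to test frozen cord, brain and spleen by PMCA and RT-QuIC. A positive would support the diagnosis, but both are usually negative in this form, and standard RT-QuIC detects vCJD poorly.
- Check whether the animals shared a donor, and whether the workup covered blood-borne viruses, immune-mediated disease and B12 or copper deficiency. Prominent inflammation would favour a viral or immune cause.

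If these are inconclusive, discuss a transmission study in mice with the reference laboratory, since tissue without detectable abnormal PrP can still transmit disease. Meanwhile, handle all tissues as prion infected, keep the remaining frozen cord unfixed, and monitor surviving recipients for loss of hand dexterity. Report both cases as suspected atypical prion disease, since counting them as uninfected could overstate the protection from leukodepletion.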